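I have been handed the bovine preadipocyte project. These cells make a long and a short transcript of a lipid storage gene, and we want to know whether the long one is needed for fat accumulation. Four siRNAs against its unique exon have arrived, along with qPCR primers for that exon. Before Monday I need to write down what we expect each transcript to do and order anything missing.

The short transcript is expressed too, and I have no primers for it. Although it lacks the target sequence, I cannot predict 100% of control. An isoform-specific siRNA often reproducibly raises or lowers a sibling, usually by less than the target changes, and the direction depends on the siRNA. I will predict a skewed ratio and order short-form primers. For each siRNA, I will measure both transcripts against a non-targeting control in three independent transfections, reporting long, short and long/short. Only that pilot can establish direction and size in bovine cells.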